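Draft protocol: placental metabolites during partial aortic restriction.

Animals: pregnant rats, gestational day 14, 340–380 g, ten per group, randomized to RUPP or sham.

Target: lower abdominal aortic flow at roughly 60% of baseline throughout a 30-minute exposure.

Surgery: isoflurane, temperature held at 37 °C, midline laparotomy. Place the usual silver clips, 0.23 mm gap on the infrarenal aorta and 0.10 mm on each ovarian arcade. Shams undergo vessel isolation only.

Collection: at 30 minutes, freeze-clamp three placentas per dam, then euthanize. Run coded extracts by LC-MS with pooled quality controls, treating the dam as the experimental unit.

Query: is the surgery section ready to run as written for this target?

Randomization, temperature control, freeze-clamping and analysis by dam all suit the question. Isoflurane and laparotomy will affect metabolites, but the shams share both. That leaves whether the clip delivers 60% of baseline flow during these particular 30 minutes.

The familiar RUPP figure of roughly a 40% reduction is associated with a chronic preparation, usually assessed about five days after clipping. By then, collateral vessels and arterial pressure have had time to adapt, so I would not assume that it describes flow immediately after placement.

The geometry makes me more doubtful. The aorta in a rat this size is well over a millimeter across, and flattening it into a 0.23 mm gap means fitting two wall thicknesses, each on the order of 0.1 mm, into that space. Very little lumen may remain. Your dams are also on the heavy side for this model, which probably makes a fixed gap more restrictive. With the ovarian supply clipped too, you could be sampling severe placental ischemia. Lactate, succinate and adenine nucleotides respond within minutes, so the results could look clean and reproducible while describing the wrong exposure.

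I don't think the surgery section is ready. I can't predict the exact residual flow, but I expect it to fall well below target, possibly close to zero. Replace the fixed aortic clip with an adjustable occluder, titrated against a distal transit-time flow probe to hold 60% of each dam's baseline with the ovarian clips in place. Record flow throughout, and instrument the shams identically without tightening the occluder.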